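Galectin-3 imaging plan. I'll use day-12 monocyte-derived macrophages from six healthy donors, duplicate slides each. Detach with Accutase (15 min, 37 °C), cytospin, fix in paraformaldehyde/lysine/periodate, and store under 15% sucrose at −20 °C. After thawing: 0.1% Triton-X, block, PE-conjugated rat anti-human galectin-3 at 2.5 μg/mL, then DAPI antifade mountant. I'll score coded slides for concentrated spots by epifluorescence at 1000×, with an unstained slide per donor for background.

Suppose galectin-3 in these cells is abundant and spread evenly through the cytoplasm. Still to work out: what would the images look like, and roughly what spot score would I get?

I expect bright, diffuse orange-red fluorescence throughout the cytoplasm, around a blue and usually less PE-bright nucleus, with a spot score at or near zero for all six donors. The unstained slides should show only much dimmer autofluorescence.

The fixative crosslinks soluble galectin-3 roughly where it lies, sucrose limits freezing damage, and Triton then lets the antibody reach it. Accutase may remove some surface protein but cannot reach the cytoplasmic pool. Because epifluorescence collects light from the whole depth of the cell, thicker regions will look brighter and the flattened edges dimmer, and vacuoles may appear as dark holes. These broad variations would not count as concentrated spots.

Could the antibody itself create spots? That would take appreciable PE-conjugate aggregation or strong off-target binding to a compact structure, and the unstained slide would reveal neither. However, 2.5 μg/mL on blocked cells is an ordinary staining condition, and nothing suggests a faulty preparation. With an abundant target, exposures will be short, so weak nonspecific binding and autofluorescent granules should be swamped by the diffuse signal. An occasional aggregate would tend to land on bare glass as well as on cells, and would add very little to the count.

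My working prediction is therefore uniformly stained cells, with a median of zero spots per cell and, as a rough estimate, no more than a few percent of cells showing a stray speck.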